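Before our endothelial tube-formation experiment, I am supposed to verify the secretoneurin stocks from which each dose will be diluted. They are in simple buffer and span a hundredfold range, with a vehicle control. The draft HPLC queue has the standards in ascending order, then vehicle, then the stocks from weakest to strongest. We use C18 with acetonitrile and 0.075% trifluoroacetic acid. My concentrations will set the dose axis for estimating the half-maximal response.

The weak spot in this queue is where the top standard is followed by vehicle and the weakest stock. Carry-over after concentrated injections has been reported for an acidic 33-residue peptide with this chromatography, especially when little or no protamine is present. That describes my solutions. I could wrongly reject the vehicle as contaminated, or overestimate the low doses and distort the response curve.

My first instinct would be more acetonitrile, but the carry-over reportedly survives an increase from 66.5% to 98%. I need blanks after the concentrated injections so that I can see what is left.

I'll also find out whether protamine helps on our instrument:

1. I'll start with no protamine in the system, since it might coat surfaces and spoil the comparison, and obtain a clean blank.
2. I'll inject the top standard and then water, integrating at the peptide's retention time.
3. I'll inject 75 µg/mL protamine alone, in case it frees peptide that water leaves behind.
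4. I'll continue until both kinds of blank are clean, then repeat the sequence with the standard spiked to 75 µg/mL protamine.
5. I'll compare the standard's areas and judge the blanks against the area expected for my weakest stock. A trace of the top standard could be a large share of that.
6. I'll check that the spiked solution is clear and that the protamine and peptide peaks are resolved.

The spike is a usable recipe, though I have no grounds to think it beats other remedies. It earns its place if step 6 passes and it either makes visible carry-over negligible or raises the standard's area. In that case, I'll spike every standard and analytical aliquot, vehicle included, and confirm recovery of a known peptide addition to one aliquot. The solutions going onto cells get no protamine.

Otherwise, I'll leave it out, try needle washes for any residue and repeat blanks until clean. Either way, I'm rewriting the queue so that the vehicle runs only after a clean blank.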